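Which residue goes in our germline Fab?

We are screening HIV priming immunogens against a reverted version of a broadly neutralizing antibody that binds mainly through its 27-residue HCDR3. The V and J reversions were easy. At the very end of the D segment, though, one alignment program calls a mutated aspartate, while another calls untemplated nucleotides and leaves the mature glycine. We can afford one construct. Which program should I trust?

Neither can settle this. Both are reconstructing one donor's recombination event, but your Fab must represent B cells in future vaccinees, who make their own junctions. Trimming, nucleotide addition and the J segment may make a third residue the usual one. Keeping glycine could also flatter weak immunogens.

Get deep heavy-chain repertoires from several unexposed people, since such precursors can be rarer than one per million sequences. Revert the clearly templated D and J residues. Write an amino acid pattern from the D motif through the end of HCDR3, preserving spacing and anchoring the end. Make your disputed position a wildcard, allow germline or mature residues at mutated D positions, and leave the V-D junction free.

Search 27-residue loops first, widening the range if matches are scarce. Counting each clonotype once per donor, divide each amino acid's count at the wildcard by all matches. **Use the most frequent residue, even if it weakens binding.**

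Check that it recurs across donors and survives dropping any one. Report sparse or nearly tied counts as uncertain. Improved human priming is unproven, so eventually test your hits against diverse natural junctions.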